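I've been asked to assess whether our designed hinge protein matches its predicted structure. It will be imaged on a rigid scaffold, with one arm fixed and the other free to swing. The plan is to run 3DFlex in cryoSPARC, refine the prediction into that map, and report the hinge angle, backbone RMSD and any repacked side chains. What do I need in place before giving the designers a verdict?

If I refine against unreliable detail, I could blame the design for deviations that aren't real. A clean, tightly masked half-map FSC won't reassure me. Some 3DFlex maps pass that test yet show spurious high-resolution correlation without the mask, presumably from overfitting of background noise.

So I need a conventional focused refinement of the same particles, with masked and unmasked curves to Nyquist for both jobs. If both unmasked curves are clean, I'll use whichever density is better.

If the 3DFlex curve alone levels off or climbs, I'll note the onset and keep the map, since it could still be my best view of the free arm. I'll low-pass it a little coarser than that arm's local resolution, comfortably away from the onset, and fit the predicted arm there. The fixed arm gets built in the conventional map, and the entire model gets refined against that. The coordinates might turn out no better this way, but I'll know what supports them.

In that case I'll report the hinge angle from domain placement, and quote RMSD and repacking only where the conventional density justifies it.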